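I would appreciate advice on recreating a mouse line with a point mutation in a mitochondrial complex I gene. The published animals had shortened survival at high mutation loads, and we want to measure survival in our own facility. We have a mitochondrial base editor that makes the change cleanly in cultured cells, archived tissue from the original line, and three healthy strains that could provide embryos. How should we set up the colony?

Most people would edit embryos from their best-breeding strain and sequence the target. That can reproduce the mutation without its phenotype, because the effect may require a harmless variant elsewhere in the original mitochondrial genome. In flies, CoI T300I is heat-lethal with CoIII leucine 109 but essentially harmless with the more common proline.

Sequence the full mitochondrial coding region from your archived tissue and all three colonies before choosing egg donors. Use the original maternal lineage if available, or otherwise the closest match, noting any remaining differences. Breed through daughters throughout, since backcrossing to males of the original strain cannot restore its mitochondrial variants.

Verify the haplotype and mutation load in the edited animals, and check for unintended edits. Keep unedited controls from the same maternal line on the same nuclear background. Predict shortened survival only after these checks, and run a small pilot before expanding.

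The fly example does not establish how common such partners are or whether your allele has one. If survival is normal, examine the unmatched variants, while also considering nuclear modifiers.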